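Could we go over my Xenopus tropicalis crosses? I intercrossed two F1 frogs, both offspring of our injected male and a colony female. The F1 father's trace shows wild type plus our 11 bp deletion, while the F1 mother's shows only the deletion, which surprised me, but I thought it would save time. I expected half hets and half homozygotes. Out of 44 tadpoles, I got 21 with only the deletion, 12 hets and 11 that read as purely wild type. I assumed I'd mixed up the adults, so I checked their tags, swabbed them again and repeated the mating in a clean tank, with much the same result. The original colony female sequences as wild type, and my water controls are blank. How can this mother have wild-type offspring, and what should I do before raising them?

The mother very likely carries the 11 bp deletion on one chromosome and an allele your PCR cannot see on the other. Your cross would then give four equal classes: deletion/deletion, deletion/hidden, deletion/wild type and wild type/hidden. The first two both read as deletion only and the last as pure wild type, predicting 22:11:11, almost exactly your 21:12:11.

Her deletion presumably came from the injected male, so the hidden allele came from the colony female. That favors a natural variant under a primer, or less likely a larger natural insertion or deletion, over a second CRISPR lesion. The colony female would read as wild type because only her other allele amplifies.

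Here is what I'd do:

1. Design new primers outside the present pair, ideally in conserved sequence, and sequence both F1 parents and the colony female. I expect the mother to read as a het, with a variant under an old primer site. Read from both ends or use nanopore amplicon sequencing, since the deletion scrambles Sanger traces downstream.
2. If she still shows only the deletion, try a PCR spanning several kilobases to look for a structural change. Heterozygous SNPs in the product show that you're amplifying both chromosomes.
3. Retype the tadpoles once the assay detects both her alleles. About half of the 21 should be true homozygotes, and the rest hets whose hidden copy is probably functional. The 12 het calls should stand, and the 11 apparent wild types should all carry the hidden allele.
4. If that allele stays unreadable, cross the father to another F1 female whose trace clearly shows both wild type and the deletion. All their offspring can be scored with your current primers.

You can keep raising these tadpoles meanwhile, with the three groups separate, but don't score the deletion-only group as mutants yet, because a real phenotype would look half penetrant. Recheck any other deletion-only F1s, and test future outcross partners with the new primers.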